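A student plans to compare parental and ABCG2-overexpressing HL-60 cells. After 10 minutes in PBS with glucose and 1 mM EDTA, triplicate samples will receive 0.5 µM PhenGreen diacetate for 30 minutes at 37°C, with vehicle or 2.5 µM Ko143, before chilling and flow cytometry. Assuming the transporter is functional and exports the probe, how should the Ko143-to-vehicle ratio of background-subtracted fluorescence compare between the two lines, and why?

Let's start with what a dye accumulation assay relies on. Such assays were worked out largely on suspended cell lines, and they assume intact single cells, enough ATP to run the pump, and esterases that turn a permeant precursor into a trapped fluorescent product. HL-60 cells fit well. They grow in suspension, have active esterases, receive glucose here, and should tolerate brief EDTA exposure. PhenGreen is also quenched by metals such as iron, and the EDTA helps by binding traces of these in the buffer.

Now suppose the engineered line cleaves the precursor more slowly. It would look dim without pumping anything, which could fool us if we compared raw brightness. But we are dividing each line by itself, so esterase activity, cell size and intracellular quenching largely cancel. To create a false ratio, Ko143 would have to boost cleavage substantially in just one line, which is implausible. Cleavage speed could alter the size of a real effect, but hardly its direction.

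We might also wonder about selectivity, since micromolar Ko143 can partly inhibit ABCB1 and ABCC1. That could lift the parental ratio a little, but endogenous efflux should be small beside that from overexpressed ABCG2, and both lines share it.

So we expect a ratio near one in parental cells and clearly above one, plausibly severalfold, in the ABCG2 line. With vehicle, ABCG2 exports the probe and keeps those cells dim, while Ko143 lets fluorescence build towards the parental level. Parental cells have little ABCG2 to block, so they are bright either way.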